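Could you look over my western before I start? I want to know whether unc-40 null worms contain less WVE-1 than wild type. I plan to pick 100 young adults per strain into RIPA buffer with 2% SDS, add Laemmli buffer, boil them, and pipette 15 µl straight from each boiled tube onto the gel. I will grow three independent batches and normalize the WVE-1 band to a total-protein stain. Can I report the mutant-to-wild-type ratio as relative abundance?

The usual approach is to read the normalized band as the worm's total, and its flaw is that it misses anything thrown away before loading. That matters when detergent-free worm homogenates are cleared by centrifugation. Even 1,000 rpm sends much of the WVE-1 to the bottom of the tube, and more of it in unc-40 nulls than in wild type, so the supernatant can show a loss that the animals do not have.

Your worms, however, are boiled whole in SDS and go onto the gel without a spin. Nothing is discarded, so each lane already represents the total, and you have no pellet to check.

Go ahead as you planned. Collect adults of the same age, boil both strains in identical volumes, and run each mutant sample beside the wild type from its own batch. Use an exposure in the linear range, divide each WVE-1 band by its lane's total-protein signal, and calculate the mutant-to-wild-type ratio for each batch. Report the mean and spread of those three ratios as relative WVE-1 abundance.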